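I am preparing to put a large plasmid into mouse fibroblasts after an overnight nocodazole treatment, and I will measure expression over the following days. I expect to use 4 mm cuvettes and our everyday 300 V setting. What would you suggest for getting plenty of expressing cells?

Begin at 250 V, about 83% of your everyday setting. In at least one mouse fibroblast line, your planned conditions kill most cells, whereas most survive 250 V after 15 hours of nocodazole.

Results differ between labs, so test yours. Pool floating and attached cells from one treated culture. With a single clean DNA preparation, give equal numbers of live cells no pulse, 250 V or 300 V. A day later, gauge survival against the unpulsed sample and count live transfected cells. Keep the voltage that gives you more of them.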